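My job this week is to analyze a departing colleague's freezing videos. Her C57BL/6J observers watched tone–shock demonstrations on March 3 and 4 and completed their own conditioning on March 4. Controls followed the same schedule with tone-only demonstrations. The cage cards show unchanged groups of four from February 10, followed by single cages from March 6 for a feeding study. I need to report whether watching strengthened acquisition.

Single cages would worry me if the observers had occupied them in the day before observation or between sessions, since that can weaken later fear learning in this strain. These mice were split up on March 6, two days after the last video was recorded. The move cannot have affected my measurements.

I will therefore run the ordinary analysis. I will score the videos blind, calculate the percentage of each preshock tone period spent freezing, and compare acquisition between observers and controls, allowing for repeated trials and shared cages.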